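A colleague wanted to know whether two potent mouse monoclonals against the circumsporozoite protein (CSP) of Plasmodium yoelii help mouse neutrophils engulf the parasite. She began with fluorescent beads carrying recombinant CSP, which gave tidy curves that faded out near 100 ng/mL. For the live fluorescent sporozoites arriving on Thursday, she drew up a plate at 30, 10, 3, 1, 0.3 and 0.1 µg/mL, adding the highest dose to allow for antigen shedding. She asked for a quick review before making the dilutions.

The series should move down several hundredfold. Coated beads can greatly understate the potency of an anti-CSP antibody. One that needs about 1 µg/mL on beads can drive strong uptake of live sporozoites at a few ng/mL, so even her lowest dose may lie above the informative range. Shedding is a natural worry, but the dense, repetitive native coat may capture antibody and cluster Fc receptors better than coupled protein does. That explanation is unproven. Her upper doses could also kill parasites directly, confounding the uptake readout.

I would revise the plate as follows.

1. Begin about where the beads went quiet, using 125, 25, 5, 1, 0.2 and 0.04 ng/mL. Include wells without antibody and, if available, an Fc-silent version, which should give background uptake.
2. Use one parasite source throughout, since midgut sporozoites tend to be engulfed more readily than those from salivary glands.
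3. Keep about 10,000 sporozoites in a fixed volume, because antibody can be depleted at these doses. IgG molecules per parasite are roughly 4 × 10⁶ × concentration (ng/mL) × volume (µL) ÷ parasite count. In 50 µL, 5 ng/mL supplies about 100,000.
4. Incubate parasites with antibody for 25 minutes at 37°C. Add 10,000 neutrophils, centrifuge them together, and allow another 25 minutes before reading uptake.
5. If parasites remain, confirm coating with anti-mouse IgG, and check viability at 125 ng/mL without neutrophils.
6. Shift lower if every dose is equally far above background. If uptake is still climbing at the top, extend upward while watching viability. Then place closer doses around the midpoint.

The support for this range is thin and concerns human IgG1, with the live midpoint and plateau still unknown. Her mouse reagents may behave differently, so Thursday's plate should serve to find the range before she draws conclusions about either antibody.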